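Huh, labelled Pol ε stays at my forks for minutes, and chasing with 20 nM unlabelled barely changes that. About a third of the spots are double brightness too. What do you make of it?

The long residence is probably real. Pol ε binds CMG directly, so it can release the primer end without leaving the fork, and staying for minutes is reasonable. Exchange can depend on concentration, so a weak effect at 20 nM doesn't mean it never happens. I'd be more cautious about the double spots, which could be two polymerases at one fork but have more ordinary explanations.

If you load at origins or can load several helicases per template, my first guess is two unresolved replisomes. See whether the bright spots split as they move, or carry two CMGs when the helicase is labelled. Next, consider two dyes on one protein or dimers in the stock. Put very dilute Pol ε on a coverslip and count bleaching steps under the same imaging conditions. If about a third are double there too, the preparation explains it, and you need site-specific labelling for extra dyes or gel filtration for aggregates.

The most direct test is to assemble with an equal mix of Pol ε in two colours. Both colours travelling with a single CMG means two polymerases really are present. Only about half of the visible pairs will show both colours, and incomplete labelling makes you undercount pairs, so measure the labelled fraction. Score only forks that are moving, since protein stuck to the surface or DNA is also long-lived and resists a chase.

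For exchange, I'd compare 0, 20 and about 100 nM competitor, ideally in the second colour at concentrations where background allows. That distinguishes replacement from a newcomer joining the resident enzyme. Check that your unlabelled stock supports replication, and repeat with a longer interval between frames at the same exposure. If the apparent lifetime grows, bleaching is limiting your measurement and could be hiding an effect of the chase.

In the movies you already have, analyse single and double spots separately. If the chase speeds the drop from double to single, that suggests one tightly held copy and a second, exchangeable one.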